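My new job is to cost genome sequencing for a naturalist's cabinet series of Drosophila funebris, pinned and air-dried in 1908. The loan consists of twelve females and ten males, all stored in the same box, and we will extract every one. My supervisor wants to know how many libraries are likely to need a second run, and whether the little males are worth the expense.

The males are worth it, since even a 1 mg fly this old can deliver a good genome. Reserving money for the smallest would probably be backwards, because condition appears to beat bulk. The females may have dried more slowly and decayed further, which sharing a box wouldn't reverse.

Using cautious planning fractions, I get 12 × 0.5 + 10 × 0.1 = 7 weak libraries, six of them female. Other groups don't consistently see this, so I'll compare the sexes' insert lengths, mapping and duplication in a shallow run before committing the reserve.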